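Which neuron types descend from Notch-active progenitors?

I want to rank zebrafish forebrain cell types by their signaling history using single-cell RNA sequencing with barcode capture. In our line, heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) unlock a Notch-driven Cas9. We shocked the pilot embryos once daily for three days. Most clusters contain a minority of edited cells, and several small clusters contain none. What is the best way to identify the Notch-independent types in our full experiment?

Best answer: Improve induction before interpreting those negatives, because an unedited cell may never have unlocked Cas9. Each shock probably recombines few cells, and three distant shocks do little better than one. Dense pulsing can raise brain editing from about a fifth to about four fifths.

Heat embryos for 35 minutes at 37°C at 8 hours post-fertilization, then hold them overnight at 28.5°C in 10 µM 4-OHT. At 24 hours, load them singly into PCR tubes containing 100 µl of that solution. Thermocycle 16 times between 37°C for 25 minutes and 28.5°C for 45 minutes, with lid heating off, replacing the solution after round four. At about 48 hours, transfer them to dishes of the drug for four hours, then rinse.

This recipe rests on little evidence. Confirm the gain by sequencing against once-shocked and no-drug siblings, and check day-six survival, which should hold up.

Then rank clusters by edited fraction per fish. Report unmappable barcodes, since pulsing enlarges deletions. Low editing suggests little recorded signaling, but demonstrating independence requires perturbing Notch.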